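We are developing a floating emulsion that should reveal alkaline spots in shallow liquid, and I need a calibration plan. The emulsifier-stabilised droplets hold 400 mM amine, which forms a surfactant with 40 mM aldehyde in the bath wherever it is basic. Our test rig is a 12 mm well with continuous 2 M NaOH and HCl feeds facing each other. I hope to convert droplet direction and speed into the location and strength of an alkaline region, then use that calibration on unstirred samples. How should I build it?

Droplet velocity in a fed well can reflect the feeds even when the sensing reaction is absent. In at least one emulsion with this chemistry, paired vortices persist without either the amine or the aldehyde, while clustering requires both of them plus base. The vortices turn away from the base inlet wherever you put it. A velocity calibration could therefore look convincing in your rig and fail in an unfed sample, so first establish which signal belongs to the reaction.

1. Fill the well with 160 µL, starting at pH 2. Run each feed at 90 µL/h and withdraw 180 µL/h through an outlet perpendicular to them.
2. Film the full formulation. Then make separate runs with no amine in the droplets and with no aldehyde in the bath. Keep the feeds, depth, emulsifier and droplet loading the same. This comparison matters most, and water feeds cannot replace it because they change the flow pattern themselves.
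3. In every run, map the circulation and average droplet velocities over 120 s. Separately record the fraction of droplets in clusters and where those clusters form.
4. Compare each candidate signal across the three formulations, repeating runs to see the normal scatter. A signal that vanishes or clearly weakens in both omissions involves the product. One that changes in a single omission points to that precursor. One that stays the same is background.
5. Calibrate the product-dependent signals against an independent pH map. Clustering is the best first candidate, but check where it starts, since the current may carry clusters away.
6. Test the calibration in unfed samples with known alkaline spots. Include droplets without amine, because another strong surfactant in a sample can cause clustering with no reaction.

Build the sensor on clustering if it passes these tests, and include speed only if both omissions reduce it and it also tracks pH in the unfed samples.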